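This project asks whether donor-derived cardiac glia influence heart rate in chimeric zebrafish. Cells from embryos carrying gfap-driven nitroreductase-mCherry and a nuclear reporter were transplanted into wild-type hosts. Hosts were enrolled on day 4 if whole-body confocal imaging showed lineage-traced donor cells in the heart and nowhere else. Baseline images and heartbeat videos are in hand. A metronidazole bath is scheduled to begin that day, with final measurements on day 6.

Step 1. We will match delivery to the location of susceptible cells. In a fully transgenic gfap larva, bathing exposes both cardiac and central nervous system glia, and caudal vein injection offers a way to favor the heart. Our hosts carry donor cells only in the heart. Their own nervous tissue lacks nitroreductase, so we will use the bath as scheduled.

Step 2. We will estimate the number of larvae per group as 16 × (standard deviation / smallest important difference)², taking the standard deviation of heart rate from the baseline videos. We will choose the important difference before treatment.

Step 3. We will randomly assign chimeras to metronidazole or matched vehicle within each clutch. Hosts that underwent transplantation but retained no donor cells will receive the same two treatments, to reveal drug effects unrelated to ablation.

Step 4. On day 6, we will record images and videos with constant temperature, anesthesia and microscope settings. The scorer will not know the assignments. Deaths and exclusions will be reported by group.

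Step 5. We will subtract background from cardiac mCherry and calculate loss as 1 − treated mean / vehicle mean. Because graft sizes vary, we will also compare each larva's count of labeled nuclei with its baseline count.

Step 6. Our primary outcome will be the difference in day 6 heart rate between treated and vehicle chimeras, adjusted for baseline rate and clutch. We will report its 95% confidence interval and test whether it differs from the drug effect in hosts without donor cells.

Step 7. If the graft is depleted and the rate changes beyond the effect of drug alone, we will attribute the change to loss of the grafted glia. An unchanged rate will be interpreted cautiously, since the host's own cardiac glia remain.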